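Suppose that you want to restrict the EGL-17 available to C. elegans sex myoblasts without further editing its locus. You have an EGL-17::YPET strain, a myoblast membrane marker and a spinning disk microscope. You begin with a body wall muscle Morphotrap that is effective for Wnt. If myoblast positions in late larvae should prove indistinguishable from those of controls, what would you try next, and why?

Model answer: The experiment relies on a general-purpose binder whose action on this target hasn't been observed. Being able to recognise a tag is no assurance of retaining the tagged protein in living tissue, so a negative result may describe the tool alone. Accepting it here would wrongly dismiss a role for dispersing EGL-17.

I would first image the muscle, expecting to find it bare. This trap is known not to capture EGL-17::YPET visibly. As the cause is unknown, there is no sound basis for expecting more nanobody to help.

I would therefore change the binder to the ligand's receptor, expressing EGL-15(5A) in body wall muscle from one safe-harbour copy, with a separately translated membrane marker. The 5B isoform is the wrong choice, because it mediates LET-756 signalling. The 5A sink misplaces only about half the myoblasts, so position is an incomplete test of whether it works. I would require ligand on muscles near the source only when the sink is present, and less ligand in correctly positioned myoblasts than in stage-matched controls, compared by a Mann–Whitney test.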